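Chemicals that preserve soft material can also rearrange it. Today's reading gave an example from X-ray scattering: in muscle embedded in Technovit 9100 resin, filament spacings shrink, and collagen's peaks can go missing altogether, for no established reason. Each component is altered in its own way, and it takes untreated tissue to reveal how.

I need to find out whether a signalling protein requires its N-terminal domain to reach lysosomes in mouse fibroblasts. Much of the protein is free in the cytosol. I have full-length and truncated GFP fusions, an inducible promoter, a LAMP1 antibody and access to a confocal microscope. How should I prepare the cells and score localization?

My answer will be a ratio of two pools that may tolerate preparation differently. Using the antibody would mean fixing and permeabilizing, my counterpart to embedding, although I can't claim a shared mechanism. Loss of cytosol is the probable reason that poorly targeted proteins can look normal after fixation, even alongside dispersed mutants. Conversely, methanol or detergent can wipe out real lysosomal puncta. I could wrongly dismiss the domain or wrongly credit it. Experience is mixed between labs, so I have to test this protein.

The scattering people can fall back on formalin alone, but I can't assume any fixative is safe. I'll use living cells with a red fluorescent lysosome marker, and induce both fusions to near-endogenous levels. Exposures at 37°C must capture the cytosol without saturating puncta. With masks drawn from the red channel and background subtracted, I'll calculate lysosomal GFP as a percentage of total GFP in 20–30 cells each, using free GFP as a baseline. Then I'll process the same dishes to see whether the picture changes.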